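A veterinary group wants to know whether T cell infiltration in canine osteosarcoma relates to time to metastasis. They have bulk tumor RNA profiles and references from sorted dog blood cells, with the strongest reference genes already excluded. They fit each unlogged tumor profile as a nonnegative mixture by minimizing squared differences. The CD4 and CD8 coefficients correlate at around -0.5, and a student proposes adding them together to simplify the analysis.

**1. Why is it too soon to combine the coefficients?**

The opposition may come from a few removable genes. A transcript that is unremarkable in blood cells passes the reference filter even if it is extreme in bone tumors. Its squared residual then dominates, favoring whichever T cell profile matches it better and depressing the other. Merging now would sacrifice subset information that might be recoverable.

**2. What should the group try first?**

Since Pearson r is at or below -0.3, they should identify the highest-expressed signature gene still present in each dog's tumor. They should pool these into one exclusion set, apply it to every tumor and reference, and estimate the coefficients again. The cycle continues until r exceeds -0.3, and the refitted values go into the metastasis analysis. Combined T cells are the fallback if r stays low or the markers are exhausted.

**3. How can they judge the outcome?**

They should report both correlations and the excluded genes, verifying that losses were small and subset markers survived. The final r was selected by the procedure, and better accuracy in dogs cannot be assumed. CD4 and CD8 staining of matched tissue can test it, whereas a total leukocyte measurement cannot.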